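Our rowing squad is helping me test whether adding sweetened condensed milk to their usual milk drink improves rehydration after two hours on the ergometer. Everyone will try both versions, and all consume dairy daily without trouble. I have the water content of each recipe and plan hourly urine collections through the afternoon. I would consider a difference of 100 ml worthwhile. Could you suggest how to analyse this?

Water missing from the urine may have left through the bowel. Even habitual dairy drinkers can malabsorb concentrated milk after hard rowing, and roughly 120 g of extra stool per rower would wipe out your 100 ml.

Therefore, collect and weigh stools on both afternoons, and dry samples to determine their water content. Subtract that water, along with urine, sweat and respiratory losses, from water consumed. Examine each rower's paired difference, and ask about diarrhoea that evening. Evidence is too limited for a standard correction, so each recipe needs its own measurement.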